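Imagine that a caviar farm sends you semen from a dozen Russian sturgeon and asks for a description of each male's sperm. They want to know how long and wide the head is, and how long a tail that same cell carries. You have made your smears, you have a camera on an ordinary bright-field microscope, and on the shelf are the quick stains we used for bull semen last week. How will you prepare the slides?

Most of you would pick Diff-Quik and extend the dips until a tail appeared. Unfortunately, these heads swell before the tail becomes clear, and fixing them first does not protect them. Shorten the dips and you save the head but can hardly see the tail. Plain eosin puts you in the same bind. Would treating every slide alike help? No, you would just have oversized heads on every slide.

When timing only exchanges one fault for another, change the stain. Here you want Spermac, which displays both parts at close to their electron microscopy dimensions. The smear spends five minutes in the kit fixative, then fifteen drying at 37 °C. Next come A, B and C, for one minute each, with tap water after every bath. Let it dry, photograph at 1000×, and measure around thirty cells per fish.

This advice rests on limited material judged by eye, so inspect your first slides. You should see slender heads about eight micrometres long, acrosome included. If they look rounded, suspect swelling.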